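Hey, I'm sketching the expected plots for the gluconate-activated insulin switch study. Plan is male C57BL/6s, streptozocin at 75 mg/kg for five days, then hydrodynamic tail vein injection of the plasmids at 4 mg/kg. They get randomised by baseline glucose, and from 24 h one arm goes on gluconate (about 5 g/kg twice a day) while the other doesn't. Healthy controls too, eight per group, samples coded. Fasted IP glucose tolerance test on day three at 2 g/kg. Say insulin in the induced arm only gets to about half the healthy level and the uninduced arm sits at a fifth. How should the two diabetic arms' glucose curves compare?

Let's follow a transfected hepatocyte. It takes up plasmid during the pressure surge, spends a day or so recovering, then sees gluconate pulses twice daily. It responds by making insulin and secreting it continuously. It has no beta-cell granule store, so the glucose injection triggers no insulin burst.

Is it still switched on after the fast? Gluconate clears within hours and circulating insulin within minutes, but the insulin mRNA keeps production going for hours. Skipping a dose during a long fast could narrow the gap, so we keep the dosing schedule and fix the interval before testing. Taking your levels as those at test time, we have 2.5 times as much insulin in the induced arm.

Could the glucose bolus switch on an uninduced cell by becoming gluconate? Little glucose ends up as free gluconate, and transcription through to secretion takes hours, so that shouldn't close the gap in a two-hour test. Conversely, gluconate can feed carbon into glucose production, but incomplete absorption and urinary loss make that unlikely to outweigh the extra insulin.

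So we draw the induced curve below the uninduced one throughout, with lower fasting glucose, a lower peak at roughly 30 minutes, a clearer decline and a smaller total area. The uninduced curve starts high and remains high at 120 minutes. The induced arm should sit between it and the healthy controls, since half-normal insulin without a glucose-triggered surge gives only partial rescue. We plot absolute glucose, because subtracting baseline would hide part of the benefit.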